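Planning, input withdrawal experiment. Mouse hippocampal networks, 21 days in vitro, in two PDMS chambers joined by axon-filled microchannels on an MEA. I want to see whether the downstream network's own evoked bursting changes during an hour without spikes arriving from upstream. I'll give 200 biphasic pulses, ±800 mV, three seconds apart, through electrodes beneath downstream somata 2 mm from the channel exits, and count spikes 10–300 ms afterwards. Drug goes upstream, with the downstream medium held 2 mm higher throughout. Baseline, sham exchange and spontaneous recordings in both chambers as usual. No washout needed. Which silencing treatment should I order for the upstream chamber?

What I need to stop is action potentials leaving the upstream chamber. Glutamate antagonists would leave intrinsically active cells firing, and muscimol would leave axons excitable. Tetrodotoxin blocks both initiation and conduction, and slow recovery costs me nothing without a washout. Its drawback would be leakage, since even one percent of a micromolar dose could alter downstream excitability.

Two millimetres of medium gives about 20 pascals. Assuming channels around 3 by 10 micrometres and half a millimetre long, that drives fluid upstream at a few tens of micrometres per second, against an effective diffusion speed near one. Axons will slow the flow considerably, but they also reduce the area available for diffusion. Even with no flow, a hundred open channels would pass only about ten nanolitres' worth of drug in an hour. Diluted into a hundred microlitres, that is roughly 0.1 nanomolar. Flow in the other direction is under a microlitre per hour, too little to exhaust the head or dilute the dose.

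Could my pulses still excite upstream axons that have grown into the downstream chamber? Some may reach 2 mm, and their unblocked ends could release transmitter. But that local recruitment is present at baseline too, those axons remain attached and healthy over an hour, and any antidromic spike dies on reaching the drug. The electrodes are also much too distant to stimulate the packed channel exits directly. Any reverberation through upstream that contributes to my 300 ms window will disappear, which is part of the withdrawal I intend.

The probing itself takes ten minutes at a third of a hertz, so responses may depress somewhat during a run. The sham receives the same train, which accounts for that along with the medium exchange, and my spontaneous recordings will already show whether upstream goes quiet.

I'll order tetrodotoxin citrate, use it at 1 micromolar upstream, and run the experiment as written. I see very little reason to doubt that choice.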